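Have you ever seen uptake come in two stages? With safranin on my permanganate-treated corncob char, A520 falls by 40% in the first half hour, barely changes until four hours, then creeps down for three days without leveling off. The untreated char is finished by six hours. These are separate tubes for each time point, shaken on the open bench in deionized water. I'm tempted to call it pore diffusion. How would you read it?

My best bet is fast adsorption followed by slow oxidation of the dye by manganese oxides, which permanganate treatment leaves on char. Pore diffusion usually gives a steadily slowing approach to equilibrium, so a pause followed by a continuing decline makes me doubt it. Falling A520 only shows that the solution absorbs less at that wavelength.

I'd consider these causes, in order:

1. Manganese oxide is transforming the dye. Scan early and late supernatants from 250 to 700 nm against a char-only blank, looking for a shifted peak or new bands. Then strip the oxide from some char with about 0.1 M hydroxylamine hydrochloride at pH 2, rinse thoroughly and rerun at matched pH. Losing the slow stage implicates the oxide, though stripping can also unblock pores.

2. The pH is drifting. Deionized water is unbuffered, and alkali leaching from the treated char would increase uptake of cationic safranin. If pH climbs between early and late tubes, wash the char to constant pH and repeat in 5 to 10 mM buffer.

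3. Light is bleaching the dye. The untreated char's plateau argues against simple fading, but the treated surface could promote it. Compare foil-wrapped and exposed tubes, with dye-only controls, and work in the dark if they differ.

Check pH and spectra first, since they take minutes. If the peak has moved to longer wavelengths and the char-only supernatant is brown, add fresh dye to that liquid. An immediate shift suggests that dissolved char fragments are binding the dye, which can mimic uptake with nitric acid oxidized chars but may not apply to yours.

The stronger test is a mass balance: extract pellets from four hours and three days with acidified ethanol until no more color comes off, and add the dye left in solution. Include ascorbic acid to quench the oxide, which reacts faster in acid, and check that a standard survives the same treatment. Recovery from char is rarely complete, but a falling total alongside altered spectra is good evidence of reaction.

If the total holds, pH is steady and grinding the char speeds up the slow stage, pore diffusion becomes reasonable. Until then, report the four-hour value as apparent uptake, provided the peak hasn't shifted, and don't fit an equilibrium capacity to the tail.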